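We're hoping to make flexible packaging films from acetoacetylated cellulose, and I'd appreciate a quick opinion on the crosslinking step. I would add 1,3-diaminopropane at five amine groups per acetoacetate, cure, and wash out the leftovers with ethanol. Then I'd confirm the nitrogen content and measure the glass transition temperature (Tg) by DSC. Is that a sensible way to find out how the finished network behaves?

Start instead with 2,2′-(ethylenedioxy)bis(ethylamine) at 1.2 amine groups per acetoacetate. In acetoacetylated branched polyglycerol, a large excess of diaminopropane lowers Tg despite vacuum stripping and stoichiometric nitrogen content, whereas this longer diamine gives a plateau. Cellulose and removal of diaminopropane by washing are untested, so don't assume your excess is harmless. Should you need a higher feed, compare it with an identically treated 1.2 film, and reject it if Tg drops or infrared bands grow at 1739 and 1238 cm⁻¹. Cast your first batch at 1.2, which is 0.6 diamine molecules per acetoacetate.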